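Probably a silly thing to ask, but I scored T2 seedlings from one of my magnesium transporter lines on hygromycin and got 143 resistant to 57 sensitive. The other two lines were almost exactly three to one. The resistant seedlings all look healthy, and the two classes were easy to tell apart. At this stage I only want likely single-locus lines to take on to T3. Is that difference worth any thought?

No, that line fits a single locus, and I'd take all three forward. With 200 seedlings you expect 150 resistant and 50 sensitive, so you are only seven off. That gives a chi-square of 1.31 and a P value of about 0.25, meaning that a true 3:1 line would deviate this much roughly one time in four. Two unlinked loci would give 15:1, or only 12 or 13 sensitive seedlings.

Transplant about ten to twelve resistant seedlings per line and harvest each plant separately. One third should be homozygous, so ten plants give you a 98% chance of getting at least one. Take a representative selection, and move them to soil promptly, since prolonged hygromycin exposure can set back even resistant plants.

Then sow about 50 to 100 T3 seeds from each parent on hygromycin and keep the families that are entirely resistant. Those from hemizygous parents will segregate 3:1 again. Put some wild-type seed on the same batch of plates so you can trust a fully resistant result, and score only seeds that germinate.

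A single locus can still contain several linked T-DNA copies, but that doesn't matter for your present purpose. If you can, keep two homozygous families per line, so you have a spare when you come to check transporter expression.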